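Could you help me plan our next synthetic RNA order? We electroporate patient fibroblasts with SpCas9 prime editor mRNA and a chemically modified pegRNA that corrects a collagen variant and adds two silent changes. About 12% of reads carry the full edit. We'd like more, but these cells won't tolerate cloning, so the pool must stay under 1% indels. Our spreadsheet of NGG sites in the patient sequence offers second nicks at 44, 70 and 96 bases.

Most people would buy all three guides and keep the cleanest. Each can nick unedited DNA, though, so all three risk simultaneous nicks and more indels than you can accept. Look first for guides that depend on the edit, known as PE3b guides.

1. Put all three changes into the sequence. On the strand opposite the pegRNA protospacer, find 20-base targets beside either NGG or NAG. The weaker NAG PAM can be sufficient, and including it roughly doubles your options.
2. Order first those where editing creates the PAM or alters the protospacer, ideally within ten bases of the PAM. Accept even very close nicks. Prefer NGG at equal selectivity, and give leftover slots to your spreadsheet guides.
3. Electroporate replicates, with untreated and pegRNA-only samples alongside. From correct, indel-free read fractions, compute (treated − baseline)/(1 − baseline).
4. Take the best correction-to-indel ratio among guides under 1% indels that outperform the pegRNA alone. Otherwise, skip the nick.

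Your silent changes may help discrimination, but experience with NAG is limited, so let that comparison decide.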